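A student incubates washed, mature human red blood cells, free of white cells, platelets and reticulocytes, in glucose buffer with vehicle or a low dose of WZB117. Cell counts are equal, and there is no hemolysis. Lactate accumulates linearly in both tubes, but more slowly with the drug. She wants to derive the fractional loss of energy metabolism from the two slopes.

Each glucose fermented yields two lactates, so glycolytic flux equals slope/2, and fractional inhibition equals 1 − slope(drug)/slope(vehicle).

Respiring cells have a second energy source that this expression misses. In activated human CD4+ T cells, WZB117 cuts oxygen use from 1 µM yet abolishes glycolysis only around 100 µM. Evidence is mixed, so users should titrate against both rates there, accepting that no dose may be selective.

Mature red cells lack mitochondria, however, so the respiratory term is zero in both tubes. The ordinary slope comparison answers her question.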